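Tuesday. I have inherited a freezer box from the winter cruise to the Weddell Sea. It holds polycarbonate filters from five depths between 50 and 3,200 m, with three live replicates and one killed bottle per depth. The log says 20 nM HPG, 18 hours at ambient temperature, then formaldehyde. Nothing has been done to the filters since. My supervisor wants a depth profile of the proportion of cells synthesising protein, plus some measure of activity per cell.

These cells will be dim, so poor detection could pass for a decline with depth. I need to order picolyl azide, since our standard azide would probably lose half the positives. I must also skip my habitual agarose dip, which would about double the background.

I'll give each bare wedge 300 µl of fresh copper mix containing 5 µM Alexa Fluor 488 picolyl azide, for 30 dark minutes at room temperature. Three water rinses and 10 minutes at 37 °C come next. To escape roughly two thirds of the background, I'll dry the wedges cell-side down on 3% gelatine slides and lift off the membranes. Recovery needs checking against initial counts and the peeled filters, because fragments can inflate totals.

I'll try a two-second exposure, check saturation, then hold it constant for at least 800 DAPI cells per replicate. My cutoff must pass under 2% of killed cells. Activity per cell is mean grey value × signal area / 18 hours. I'll flag the 3,200 m percentage as a likely underestimate.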